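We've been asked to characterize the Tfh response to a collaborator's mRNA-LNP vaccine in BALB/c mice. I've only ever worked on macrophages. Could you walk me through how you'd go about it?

The core experiment is flow cytometry of draining lymph nodes, measuring Tfh cells alongside the germinal center B cells they support.

1. Inject five or six mice per group in one gastrocnemius with your collaborator's dose, typically 1 to 10 µg in 30 to 50 µl. Include PBS and irrelevant mRNA-LNP controls, since the particles are themselves adjuvants.
2. Harvest on day 7, near the Tfh peak, and day 14 for established germinal centers. Take popliteal, inguinal and iliac nodes from the injected side.
3. Mash through a 70 µm strainer and count. Unlike tissue macrophages, these cells need no digestion.
4. Fc block and stain two million cells for viability, CD3, CD4, B220, CD44, CXCR5, PD-1, Fas and GL7. CXCR5 is dim, so use a bright fluorophore for 30 minutes at room temperature. Follow with Bcl6 and Foxp3 using a transcription factor kit.
5. Gate Tfh as CXCR5+ PD-1hi among CD44hi Foxp3-negative CD4 T cells, confirming Bcl6 expression. Germinal center B cells are B220+ Fas+ GL7+. Report frequencies and absolute counts.
6. For specificity, culture spare cells with overlapping antigen peptides for 18 hours and compare OX40 and CD25 induction with unstimulated wells.
7. Measure serum IgG1 and IgG2a, keeping a cohort to day 28 if possible.

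Practice on spare mice first, because resting nodes are tiny, and their Peyer's patches provide ready-made Tfh cells for titrating antibodies.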